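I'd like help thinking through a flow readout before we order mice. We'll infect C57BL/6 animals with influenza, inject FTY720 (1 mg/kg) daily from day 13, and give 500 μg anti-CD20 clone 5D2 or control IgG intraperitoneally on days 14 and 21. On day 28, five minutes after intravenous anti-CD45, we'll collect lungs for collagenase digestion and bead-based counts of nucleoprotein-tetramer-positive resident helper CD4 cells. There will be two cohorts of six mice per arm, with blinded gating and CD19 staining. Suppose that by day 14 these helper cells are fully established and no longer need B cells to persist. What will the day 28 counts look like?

Because your readout is a T cell count after a depleting antibody, the first thing to consider is whether anti-CD20 could remove CD4 cells itself and imitate a dependence on B cells. In mice, CD20 is overwhelmingly a B cell antigen, with only low levels on a small minority of T cells. To distort your result, it would have to be present at a depletable level on a substantial fraction of the resident tetramer-positive cells, and there is no good reason to expect that. B cell depletion can also weaken CD4 responses indirectly, particularly during priming, but you begin on day 14, when these cells are by your assumption established and independent. Neither route is likely to shift the counts appreciably.

I would therefore expect similar numbers of resident nucleoprotein-specific helper cells in the anti-CD20 and control IgG arms on day 28, with a ratio near one in both cohorts, allowing for the usual mouse-to-mouse scatter in infection and lung recovery. Both arms may have fewer cells than they had on day 14, as the response contracts. CD19-positive cells, in contrast, should be sharply reduced in the anti-CD20 arm, and your staining will show how complete that depletion is within the lung tissue.

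FTY720 will lower circulating lymphocyte numbers in both arms and limit replenishment from lymph nodes, so the counts should mainly reflect local persistence. Intravenous anti-CD45 lets you exclude cells in the vasculature. Use the bead-derived absolute number of intravenous-label-negative, tetramer-positive helper cells per lung as the main readout, since their percentage among lymphocytes can rise simply because B cells have gone.

Compare log-transformed counts for the twelve mice per arm, with cohort as a blocking factor, and report the ratio with its confidence interval. Preserved helper counts alongside depleted lung B cells are the result your hypothesis predicts, and you can order the mice for the design as it stands.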